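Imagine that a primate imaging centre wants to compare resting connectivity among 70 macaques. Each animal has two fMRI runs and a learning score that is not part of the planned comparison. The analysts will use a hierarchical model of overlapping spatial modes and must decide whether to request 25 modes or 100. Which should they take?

One time course cannot represent several distinct signals. Write an animal's data as Y = PA + E, with maps P, time courses A and noise E. If a map spans sources u and v, its time course is roughly αu + βv. Its covariance with another signal w is then α cov(u,w) + β cov(v,w), which blends two relationships. More modes may separate them, but each estimate also leans on a group prior, so greater resemblance between animals could mean either cleaner edges or more shrinkage.

With stochastic PROFUMO in about 1,000 or more human adults, 100–150 modes can greatly increase such resemblance, for reasons still unsettled. In 70 macaques this is only a possibility, and the extra modes may not survive.

Neither count therefore wins on principle. Fit both with the stochastic version, and count non-empty, non-artefactual modes in the group and each animal. As a working rule, compare predictions of learning score from Fisher-transformed partial correlations (Tikhonov parameter 0.01), holding out whole animals. Take 100 if the extras survive and predict clearly better, and otherwise take 25.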